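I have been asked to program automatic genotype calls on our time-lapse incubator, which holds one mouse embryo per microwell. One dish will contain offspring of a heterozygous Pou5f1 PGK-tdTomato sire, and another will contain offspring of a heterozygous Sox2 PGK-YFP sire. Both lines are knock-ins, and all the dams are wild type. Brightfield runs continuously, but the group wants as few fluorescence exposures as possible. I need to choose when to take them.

Most people would schedule one exposure time for both dishes, since the promoter is the same. But PGK reporter onset can follow strong zygotic transcription of the host gene, so I need a schedule for each locus. A shared morula exposure would probably label my Sox2 carriers wild type, while a shared late one would delay the Pou5f1 calls by a day or more.

For Pou5f1, I will expect signal around eight cells and make provisional calls in morulae. For Sox2, I will expect signal in blastocysts and call around embryonic day 4.5. Until its calling stage, a dark well must be reported as undetermined.

My expected positive fraction is 0.5 × d, where d is the share of carriers detectable, so I will flag any dish that finishes well below half.

The evidence for these timings is only qualitative, and my fluorophores differ in brightness and maturation. On the first run I will include known noncarriers, take extra exposures and genotype every well. Then I can keep the earliest exposure that separates carriers cleanly in each line.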